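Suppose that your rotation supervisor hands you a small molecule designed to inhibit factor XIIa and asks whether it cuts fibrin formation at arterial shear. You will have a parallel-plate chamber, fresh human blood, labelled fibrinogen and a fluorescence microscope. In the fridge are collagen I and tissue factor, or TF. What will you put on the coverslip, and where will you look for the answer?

Your textbook diagram suggests that TF bypasses factor XIIa, so you would look on plain collagen and keep collagen/TF as a control. But in recalcified human blood at 1,000 s⁻¹, plain collagen hardly clots. Block factor XIIa with corn trypsin inhibitor, or CTI, and much more fibrin disappears from the spot with TF. Why? Perhaps TF encourages factor XII activation through platelet polyphosphate, or perhaps enzyme activated during blood handling adds to a modest TF trigger. That remains unsettled. Labs also get differing results, so we'll build in a check.

First, coat a pair of 2 µL spots with collagen I at 50 µg/mL. Overlay the downstream one with 500 pM TF.

Second, collect blood into citrate, with and without 40 µg/mL CTI. Have the CTI there at collection, as later addition may not give the same result. Put your compound into its own tube at that same moment, so the comparison is fair.

Third, prepare four references for each donor: untreated blood, CTI, 1 µM inactivated factor VIIa to block the TF route, and both blockers. On TF, expect inactivated factor VIIa to suppress fibrin strongly, and the pair to outdo either alone.

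Fourth, add your labelled fibrinogen, recalcify, perfuse for eight minutes at 1,000 s⁻¹, and image both spots. Run duplicates.

Fifth, subtract treated from untreated fibrin, and report that difference beside the baseline. A fall from almost nothing to nothing makes an impressive percentage and tells you very little.

Sixth, make the check. Across about three donors, does CTI remove more on the TF spot, by a margin beyond the disagreement between duplicates?

Unless your own data say otherwise, judge your molecule chiefly on collagen/TF, with CTI as the yardstick. And if fibrin falls there, don't call the compound off-target on that evidence alone.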